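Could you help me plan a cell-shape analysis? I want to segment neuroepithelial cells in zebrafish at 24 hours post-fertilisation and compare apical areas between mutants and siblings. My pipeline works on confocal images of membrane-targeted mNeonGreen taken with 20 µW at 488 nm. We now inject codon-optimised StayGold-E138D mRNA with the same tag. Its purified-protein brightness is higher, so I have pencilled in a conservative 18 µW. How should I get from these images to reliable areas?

Change the power first, to about 40 µW. In embryos like yours, E138D gives roughly half the signal of mNeonGreen, so even your cautious estimate is about twofold short. Faint boundaries can make the software merge neighbours and inflate areas. Purified values omit how much fluorescent protein an embryo accumulates. Even mStayGold only matches mNeonGreen there, and mBaoJin is dimmer. What these proteins offer is slower bleaching, so you can afford the light.

That starting value rests on one confocal system, so confirm it:

1. Co-inject about 40 pg of each green mRNA with 40 pg of equally tagged mScarlet3 mRNA at the one-cell stage.
2. Image about 20 embryos per construct, three fields each, at identical settings.
3. Subtract laser-off backgrounds, divide green by red, and average within embryos.
4. Divide the mean E138D ratio by the mean mNeonGreen ratio to get B. Below saturation, use 20 µW/B.

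Once raw membrane signal matches your old images, check the segmentation against hand-drawn outlines. Then image both genotypes identically and compare areas with embryos as replicates.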